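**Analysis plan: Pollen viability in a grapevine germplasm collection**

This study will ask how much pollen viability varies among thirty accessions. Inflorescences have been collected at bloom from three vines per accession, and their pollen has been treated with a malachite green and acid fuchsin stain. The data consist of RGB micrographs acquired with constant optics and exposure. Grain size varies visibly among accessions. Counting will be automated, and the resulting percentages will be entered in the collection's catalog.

The usual analysis applies one small minimum area to both the total count in red and the viable count in green. Its flaw is that some genotypes have small fuchsin-positive protrusions on their viable grains, probably expelled cytoplasm, which are detected only in green. Counting f protrusions per viable grain multiplies the estimate by 1 + f. This reproducible error could create or erase differences among accessions, so we will set the minima independently.

**Preparation.** We will screen raw micrographs of every accession for protrusions. Red and green will be thresholded separately, followed by dilation, hole filling, erosion, and watershed separation.

**Size calibration.** We will measure manually classified aborted grains, viable grains, and protrusions across the collection. The red minimum will lie below the smallest aborted grains. The green minimum will lie immediately below the smallest viable grains of the smallest-grained accession. Aborted grains will thus stay in the denominator while protrusions leave the numerator. Maximum area will be generous, and circularity will span 0.40–1.00. These settings will be fixed before accessions are compared.

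**Estimation.** Approximately 1,000 grains will be counted per vine, using images with about 30–280 each. Viability will equal 100 × green count / red count, with both summed over that vine's images. Vines will serve as replicates.

**Verification.** Overlays must show that green detections are complete grains also detected in red. Automated and manual percentages will be compared within accessions, because a pooled correlation could mask a bias confined to a few. Direct evidence for the size of the filter's benefit is limited, so we will also run green at the lower minimum and examine the objects responsible for any difference.

**Contingency and scope.** Accessions whose protrusions overlap viable grains in area will be counted manually. Grain size alone will not be used to assign viability, and catalog entries will state that germination was not assessed.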